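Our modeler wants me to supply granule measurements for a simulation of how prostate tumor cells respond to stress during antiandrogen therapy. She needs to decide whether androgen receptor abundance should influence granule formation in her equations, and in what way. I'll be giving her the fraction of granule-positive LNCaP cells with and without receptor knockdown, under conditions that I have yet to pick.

She needs curves from me. Receptor siRNA holds these cells back at 30 and 60 minutes, but they catch up by 75, and arsenite above roughly 100 µM erases the difference. One late or high-dose value would tell her to omit the receptor. I'll collect all three times in 20 µM arsenite after 24 hours of enzalutamide, beginning with 10 µM, and verify that each agent alone gives no granules. If an independent siRNA reproduces the lag, I'll have her model an effect on assembly timing, with granules still forming after knockdown.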